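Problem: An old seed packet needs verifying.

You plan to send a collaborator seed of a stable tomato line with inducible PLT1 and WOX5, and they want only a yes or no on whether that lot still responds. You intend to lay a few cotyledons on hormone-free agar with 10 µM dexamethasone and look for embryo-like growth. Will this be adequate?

Assessment: Yes. Tomato structures induced this way stall at the globular stage, which is why anyone seeking plants should supply the inducer locally from alginate beads. Your collaborator needs only evidence of a response, and globular growth provides that without maturing.

Action: Divide young cotyledons between the dexamethasone agar and matching solvent-only agar, and examine them over about a month. If both remain blank, check the inducer stock and transgene induction. If globular structures develop only with dexamethasone, report that the lot responds and send the seed.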